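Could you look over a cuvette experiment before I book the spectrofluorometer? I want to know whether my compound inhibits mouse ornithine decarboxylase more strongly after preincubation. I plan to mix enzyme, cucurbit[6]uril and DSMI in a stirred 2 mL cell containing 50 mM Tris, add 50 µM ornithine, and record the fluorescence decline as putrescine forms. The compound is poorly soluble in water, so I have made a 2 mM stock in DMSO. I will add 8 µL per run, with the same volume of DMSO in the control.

Move the enzyme reaction out of the cuvette. Your addition gives 0.4% DMSO, which competes with DSMI for cucurbit[6]uril. The fraction of signal left is roughly 1/(1 + DMSO%/0.056), or an eighth in your case. Your control would be equally dim, leaving little decline to compare at any preincubation time.

1. Establish your solvent ceiling. Titrate DMSO from zero to 0.4%, including several points below 0.02%, against the complex and against dye alone, which should be unaffected. At each level, measure the fluorescence drop caused by saturating putrescine. Expect it to hold up to about 0.005%, although that figure is thinly supported and varies with reporter and buffer concentrations.

2. Work out the dilution. Delivering your 8 µM dose at 0.005% would take a 160 mM stock, which is probably impractical. Instead, divide 0.4% by your ceiling. At 0.005%, you need at least 80-fold dilution, or 25 µL in a final 2 mL.

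3. Check sensitivity. Complete conversion would give only about 0.6 µM putrescine in the cuvette, and early samples will contain much less. Use standards with matched ornithine and DMSO to choose enzyme amount and sampling times. Raise ornithine cautiously, since it masks competitive inhibition.

4. Try 10 mM Tris if the pH holds. It can widen the response, but you will still need the dilution.

5. Validate without enzyme. Diluted vehicle should be almost as bright as a solvent-free sample and respond similarly to a putrescine spike. Test the compound too, since it might bind the host.

6. Preincubate enzyme with compound or vehicle in tubes, add ornithine, and dilute timed aliquots into reporter. Read promptly and compare the rates at each preincubation time.

If the diluted product is too faint, consider derivatising putrescine with the fluorogenic reagent DAB, checking its solvent tolerance with your standards. Whether the enzyme itself tolerates 0.4% DMSO needs a separate check.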